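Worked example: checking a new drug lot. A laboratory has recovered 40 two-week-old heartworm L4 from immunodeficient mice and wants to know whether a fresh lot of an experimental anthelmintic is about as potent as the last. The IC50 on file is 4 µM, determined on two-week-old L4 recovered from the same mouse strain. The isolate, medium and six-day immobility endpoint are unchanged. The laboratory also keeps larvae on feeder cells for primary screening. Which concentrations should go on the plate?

A larval motility IC50 depends on how the larvae were reared. Heartworm L4 grown in culture keep moving but develop poorly, and this frailty probably explains why they can be far more drug-sensitive than larvae from a host. For moxidectin, the gap can be around a hundredfold or more, although the evidence is thin. When a cultured IC50 is the only guide for dosing host-reared larvae, the series should therefore extend two to three logs above it, as solubility allows.

Here, however, the 4 µM reference already comes from mouse-reared larvae of the same age and isolate. The feeder-cell larvae contributed nothing to it. There is no change of rearing to allow for, and the ordinary design, centred on the known IC50, is right. Reaching a thousand times higher would waste larvae on the plateau.

1. Prepare a twofold series of 0.5, 1, 2, 4, 8, 16 and 32 µM, and confirm that the highest concentration stays dissolved in complete medium.
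2. Include a vehicle control containing as much solvent as the top dose.
3. Assign five active, undamaged larvae at random to each of the eight conditions.
4. Score immobility on day six, and confirm that the control larvae are still moving.
5. Fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is concentration and bottom and top are the plateaus.
6. Verify that observations fall on both sides of 50%. Treat the estimate as approximate if the upper plateau is missing, and report it as above 32 µM if 50% is never reached.

Compare the result directly with 4 µM, remembering that groups of five cannot resolve small differences. If the discrepancy is large, test both lots side by side on the next harvest.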